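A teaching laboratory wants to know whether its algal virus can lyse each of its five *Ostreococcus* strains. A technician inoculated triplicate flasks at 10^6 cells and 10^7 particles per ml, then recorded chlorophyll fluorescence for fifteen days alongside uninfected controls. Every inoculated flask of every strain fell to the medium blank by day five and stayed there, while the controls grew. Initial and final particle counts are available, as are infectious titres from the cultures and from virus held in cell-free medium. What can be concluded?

The natural first move is to compare each inoculated flask with its control and score collapse as lysis. To see whether that suffices, consider how the signal arises.

After subtracting the blank, fluorescence is approximately F = qN, where N is cell concentration and q is fluorescence per cell. If q is similar between treatments, R(t) = F(infected)/F(control) approximates the infected population's size relative to what would have grown without virus.

N reflects both division and death. A fall to the blank means that loss overwhelmed growth. An R near one is more ambiguous, because the strain might be unaffected, might lose too few cells to notice, or might be susceptible under other conditions. This is why strains that stay green in liquid need testing in soft agarose too, where the same virus may clear them.

Now let L be the set of strains lysed in liquid and P the set lysed on plates. The detected lytic range is their union. Plates can enlarge it only by adding a strain outside L. Here L contains all five strains, so there is no negative for a plate to overturn. The ordinary analysis is enough.

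1. Subtract the blank and calculate R(t) for each flask, which allows for differences in growth among strains.
2. Inspect each whole curve. Here all replicates collapse without regrowth while controls grow, so each strain scores positive.
3. Calculate ln(final particle concentration / initial particle concentration). A value above zero indicates a net increase.
4. Confirm any increase by comparing the infectious titre, measured on the isolation host, with that of the cell-free control.
5. Report lysis and virus production separately, stating the dose and culture conditions.

The laboratory can conclude that all five strains lysed in liquid at ten particles per cell. Its question is answered with the data already collected.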